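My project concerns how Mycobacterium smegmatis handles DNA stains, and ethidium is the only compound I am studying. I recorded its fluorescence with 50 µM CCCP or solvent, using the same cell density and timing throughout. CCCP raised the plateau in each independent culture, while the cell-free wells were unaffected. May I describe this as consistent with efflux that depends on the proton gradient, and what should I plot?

A CCCP response applies to the compound and conditions in which it was measured. Trouble arises when a rise in ethidium is used to vouch for a flat result with another drug, whose proton-driven export may go undetected. Here ethidium is itself your subject, and it responded, so your reading is appropriate.

Subtract the matching cell-free blanks and plot both time courses. Divide the CCCP plateau by the solvent plateau for each culture, then show those ratios with their uncertainty. Describe the increase as consistent with gradient-dependent efflux, without assigning it to a particular transporter.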